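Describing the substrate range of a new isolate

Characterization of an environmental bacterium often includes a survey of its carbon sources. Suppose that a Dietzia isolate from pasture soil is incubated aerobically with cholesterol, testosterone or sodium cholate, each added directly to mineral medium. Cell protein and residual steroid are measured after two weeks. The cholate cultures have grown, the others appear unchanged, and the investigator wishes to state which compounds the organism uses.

The unchanged cultures cannot yet be scored, because a capable organism may remain inactive when delivery is unsuitable. Some strain–steroid combinations require methyl-β-cyclodextrin, some require tyloxapol, and others accept either or need neither. The requirement cannot be deduced from solubility or from growth on another steroid, and its mechanism is unsettled.

Test cholesterol and testosterone at 0.5–1 mM in three media each: one without carrier, one with 0.5–1.5% methyl-β-cyclodextrin and one with 0.05–0.5% tyloxapol. First establish that these levels permit growth on a known substrate.

Every medium requires an inoculated steroid-free control and an uninoculated steroid control. Protein in excess of the first is net growth. Using whole-culture extracts, divide residual steroid by that in the second and subtract the ratio from one to obtain the fraction removed. Reproducible growth accompanied by removal in any medium demonstrates sole-carbon use.

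If all three fail, repeat them with a supplementary growth substrate, recording removal and metabolite accumulation separately from growth. Describe persistent negatives as not detected under the stated conditions.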